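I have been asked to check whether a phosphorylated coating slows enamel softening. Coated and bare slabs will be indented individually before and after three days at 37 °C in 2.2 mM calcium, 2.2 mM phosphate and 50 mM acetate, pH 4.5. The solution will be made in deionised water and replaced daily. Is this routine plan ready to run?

Teeth vary in starting hardness, but each slab supplies its own baseline, so that is covered.

Millimolar calcium and phosphate at one fixed strength make me think of overdriven growth, in which a faster, indiscriminate process buries the selective one. At around pH 7.6, similar concentrations can leave disordered mineral on coated and bare enamel alike, probably by spontaneous precipitation. A template failing there deserves about six days in artificial saliva before rejection.

That problem requires a supersaturated solution, though. At pH 4.5, nearly all the phosphate is protonated, and this mixture is undersaturated with respect to hydroxyapatite. The bath cannot shower the slabs with apatite, and will instead dissolve some enamel, as intended.

I will run the plan as written, renewing the acid bath daily and comparing the three-day hardness loss between coated and bare slabs.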